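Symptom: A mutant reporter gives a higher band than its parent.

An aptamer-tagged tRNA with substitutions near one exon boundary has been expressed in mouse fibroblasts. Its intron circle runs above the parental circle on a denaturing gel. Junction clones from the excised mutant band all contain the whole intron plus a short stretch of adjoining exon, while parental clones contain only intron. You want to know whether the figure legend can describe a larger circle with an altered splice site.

Yes, use that description. It would be unjustified if the gel were your only evidence, because substitutions can slow a circle whose junction is unchanged, possibly through folding or modification. Here the junction reads already show added exon bases, which establishes that the boundary moved.

Align the reads to the mutant precursor, count the extra bases, and state which boundary shifted and by how much. Take the circle's length from that alignment, since linear markers do not size circles reliably. Then present the slower band as agreeing with the sequence.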